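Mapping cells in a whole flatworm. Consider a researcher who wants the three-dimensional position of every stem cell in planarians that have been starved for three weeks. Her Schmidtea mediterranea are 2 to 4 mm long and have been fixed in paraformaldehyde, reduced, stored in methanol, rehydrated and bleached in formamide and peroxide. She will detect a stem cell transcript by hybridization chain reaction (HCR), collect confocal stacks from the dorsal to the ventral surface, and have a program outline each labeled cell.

Interior cells must be both reached and brightly labeled. Proteinase K, familiar from conventional in situ hybridization, improves reach but barely raises brightness, and SDS helps neither. The decisive step is 30 minutes in DEEP-Clear S1 at 37°C, even after bleaching. This depigmentation reagent markedly improves both, and digestion adds nothing further.

After washing in SSCT (5× SSC, 0.1% Triton X-100), prehybridize for 30 minutes and hybridize with 10 nM probes for two hours, both at 37°C. Give four 30-minute washes in HCR wash buffer at about 23°C, which roughly triples the signal relative to 37°C. Rinse, equilibrate in amplification buffer and amplify overnight at room temperature with 60 nM of each hairpin. Wash for over an hour, post-fix in 4% paraformaldehyde and quench in 0.125 M glycine for ten minutes each, and wash again. Mount in ProLong Glass, because Scale S4 destroys the signal.

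The supporting evidence is narrow and does not establish counting accuracy. Compare automated and manual counts in single deep planes, and verify specificity with irradiated and no-probe animals.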